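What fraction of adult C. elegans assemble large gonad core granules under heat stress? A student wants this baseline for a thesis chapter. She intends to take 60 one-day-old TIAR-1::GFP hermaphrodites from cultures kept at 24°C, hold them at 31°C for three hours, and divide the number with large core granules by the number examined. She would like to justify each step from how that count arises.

An animal counts as positive only if it forms large core granules, retains them until imaging, and has a visible marker. The expected fraction is therefore F × R × D, where each term is the probability of one step given those before it.

Rearing has a decisive effect on F, which is roughly 0.9 at 20°C and under 0.1 at 24°C. Since R and D cannot exceed one, neither better imaging nor more animals can rescue her warm cultures. She needs 20°C from hatching.

Granules dissolve within about four hours at 20°C, so keeping R near one means imaging immediately. Keeping D high means using a marker visible at 20°C, such as the endogenous knock-in. Oocytes need a separate tally because they can respond when cores do not.

Her thesis can safely say that rearing at 24°C suppresses large core granules after this shock, probably through a change particular to the core. Asserting that acclimation causes it would go too far, as the smaller temperature rise might be responsible. She should measure her baseline in 60 animals reared at 20°C, beside unheated controls.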